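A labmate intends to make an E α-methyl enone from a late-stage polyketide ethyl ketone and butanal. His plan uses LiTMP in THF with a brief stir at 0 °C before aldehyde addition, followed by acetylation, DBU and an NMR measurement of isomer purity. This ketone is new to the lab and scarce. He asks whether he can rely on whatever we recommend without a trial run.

Enolization temperature shows up in the final alkene ratio for such ketones, even after DBU. Above −30 °C, expect roughly a quarter Z, whereas stopping at −50 °C gives excellent E selectivity. He can adopt cold enolization without testing: 30 minutes at −78 °C, 20 at −50 °C by internal thermometer, then recooling. He cannot count on a particular ratio for his ketone, because precedent is sparse. He should carry tiny cold and 0 °C enolizations through elimination and compare crude spectra before committing the rest.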